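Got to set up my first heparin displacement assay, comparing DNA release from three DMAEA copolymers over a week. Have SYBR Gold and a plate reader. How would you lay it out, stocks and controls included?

I'd age one batch of polyplexes per copolymer at 37 °C and challenge fresh aliquots with heparin at 0, 4 and 24 hours, then days 2, 3, 5 and 7.

Prepare DNA at 40 µg/mL in sterile 20 mM HEPES, pH 7.4, and heparin at 10 mg/mL. Dissolve the polymers at 1 mg/mL in cold dilute HCl, finishing at pH 3 to 4, and dilute into buffer just before use because hydrolysis starts immediately. Mild acid only slows it, so make these stocks on the day or freeze aliquots. Mix equal volumes of polymer and DNA at N/P 10, using each copolymer's own amine content, and allow 20 minutes. Make three independent 1 mL preparations each in low-binding tubes.

In black 96-well plates, combine 10 µL polyplex, 40 µL heparin and 50 µL of 2× SYBR Gold, using buffer with 150 mM NaCl. Try final heparin concentrations of 0, 1, 3, 10, 30, 100 and 300 µg/mL. Incubate for 30 minutes in the dark and read at about 495/540 nm with fixed gain.

Every plate needs dye blanks, polymer without DNA, and identically aged free DNA at each heparin level, since heparin can shift the signal. PEI makes a useful nonhydrolysing control. Report blank-corrected fluorescence as a percentage of matched free DNA. The wells without heparin show spontaneous loosening, while the midpoint tracks binding strength.

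Run a pilot first to centre the heparin range, and confirm key points on a gel, because dye access doesn't prove full release.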